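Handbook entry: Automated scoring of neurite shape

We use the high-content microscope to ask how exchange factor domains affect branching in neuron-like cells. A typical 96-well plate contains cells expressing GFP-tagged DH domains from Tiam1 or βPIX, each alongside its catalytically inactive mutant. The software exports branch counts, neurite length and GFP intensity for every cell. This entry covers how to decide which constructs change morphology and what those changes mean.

Cell shape reflects what a fragment binds as well as what it catalyzes. Non-muscle myosin II binds DH domains to suppress Dbl-family exchange factors, so inactive fragments can alter branching, apparently by liberating endogenous factors.

1. List each fragment's partners before labeling any well a negative control. Sequestering a substrate should reduce signaling, whereas sequestering an inhibitor should increase it.
2. Divide branches per cell by the value in GFP-only wells, within matched intensity ranges. Scoring against the mutant cancels anything the two fragments share.
3. Keep growth factor timing identical, because nerve growth factor briefly separates myosin from βPIX.
4. Assay active and total Cdc42 and Rac1 in parallel dishes, since branching does not identify a GTPase. Dead βPIX DH can elevate Cdc42-GTP, but this is not established for Tiam1.
5. Immunoprecipitate the native factor by a non-DH epitope and probe for myosin IIB. Less myosin per recovered factor supports competition.
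6. Repeat these checks for each new cell line, because published outcomes are mixed and myosin may hold little exchange factor in some cells.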